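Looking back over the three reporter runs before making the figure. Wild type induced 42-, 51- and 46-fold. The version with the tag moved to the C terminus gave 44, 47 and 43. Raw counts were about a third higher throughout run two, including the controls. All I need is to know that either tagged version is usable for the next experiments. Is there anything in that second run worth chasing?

No, there is nothing in run two worth chasing, and both versions are usable for your next experiments.

- Wild type averages about 46-fold and the C-terminally tagged version about 45-fold. That gap is much smaller than the spread between runs, and neither version is consistently ahead.
- The higher counts in run two appeared in the controls too, so they cancel when you calculate fold induction. A shift of a third across a whole run is ordinary variation from things like cell number, reagent batch or read timing.

Keep all three runs in the figure. Plot fold induction relative to each run's own control, showing the three individual points and the mean for each construct. In the text, you can say that the two versions gave comparable induction across three independent experiments, with means and standard deviations of 46 ± 5 and 45 ± 2. You don't need a significance test or a fourth run to make this decision.

Go ahead with whichever tag position suits the next experiments, and if it makes no difference, use the one you already have more constructs and data for.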